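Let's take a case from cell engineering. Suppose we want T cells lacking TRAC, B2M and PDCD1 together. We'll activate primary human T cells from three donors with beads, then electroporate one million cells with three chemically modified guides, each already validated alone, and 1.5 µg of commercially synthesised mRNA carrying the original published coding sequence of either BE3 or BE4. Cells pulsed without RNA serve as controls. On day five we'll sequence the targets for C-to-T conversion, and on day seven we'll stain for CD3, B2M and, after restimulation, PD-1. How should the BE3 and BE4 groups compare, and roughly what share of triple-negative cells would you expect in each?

If this experiment yielded few triple knockouts despite validated guides and healthy controls, the likeliest unseen cause would be too little editor protein. The original BE3 and BE4 sequences express relatively poorly in human cells, and a modest dose of short-lived mRNA must now supply three competing guides. Single-guide validation does not test that demand, and pulse-only cells say nothing about translation.

The shortfall compounds across alleles. If five or six functional alleles must be disrupted independently, 90% editing gives roughly 55 to 60% triple knockouts, whereas 40 to 50% gives only about 0.5 to 3%. Editing will cluster in cells that express the most editor, raising those figures somewhat. Incomplete PD-1 induction could also inflate the apparent yield, so staining must be judged against restimulated controls and sequencing.

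BE4 should give cleaner C-to-T conversion, with fewer indels and other substitutions, because it carries a second uracil glycosylase inhibitor. That does not fix expression, so both groups will probably have low triple-negative shares, roughly a few percent to 10% for BE3 and 5 to 20% for BE4, with overlap between donors. For a majority of triple-negative cells, use codon-optimised BE4 mRNA and titrate the dose upwards with all three guides present.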